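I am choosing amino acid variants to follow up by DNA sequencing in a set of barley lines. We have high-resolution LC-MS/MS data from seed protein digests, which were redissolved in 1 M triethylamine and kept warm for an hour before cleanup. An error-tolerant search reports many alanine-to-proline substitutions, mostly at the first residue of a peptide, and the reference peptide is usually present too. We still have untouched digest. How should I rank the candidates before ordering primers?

First, search again with +26.016 Da allowed on any peptide N-terminus, and set aside every variant that this explains equally well. Triethylamine, however fresh, can contain acetaldehyde, whose Schiff base adds exactly the same atoms as an alanine-to-proline substitution. Ranking by score or mass error cannot separate them. At the first residue, both also shift the b ions while leaving the y ions unchanged. Finding the shift on peptides that start with other residues would implicate the reagent.

Next, split the untouched digest three ways. Prepare one portion without triethylamine and one as before. For the third, combine 1 M triethylamine with 70–90 mM n-propylamine, which scavenges the aldehyde, and hold it for 20 minutes at room temperature before adding digest. This remedy has had little testing, so the portion without triethylamine is your reference.

Discard candidates that appear only with untreated reagent. Order primers for those that persist in all three portions, starting with substitutions that fragment ions place clearly inside the peptide.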